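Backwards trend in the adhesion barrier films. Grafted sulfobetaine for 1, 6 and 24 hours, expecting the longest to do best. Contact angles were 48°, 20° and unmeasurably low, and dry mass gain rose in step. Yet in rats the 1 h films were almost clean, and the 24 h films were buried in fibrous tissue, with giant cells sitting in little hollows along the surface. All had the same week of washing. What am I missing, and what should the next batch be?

Most likely the long reaction has grown a thick, rough layer. Micrometre-scale growth can roughen a soft surface enough to outweigh the benefit of hydration, provoking more fibrosis than no coating. Giant cells in hollows fit that. Contact angle and mass gain only tell you that hydrophilic polymer is present, and complete wetting can signal overgrowth. Roughness isn't certain to be the cause, so measure it.

The layer may also be breaking up. By 24 hours, grafting may extend well into the bulk, where swelling cracks the surface and releases debris. Polysulfobetaine swells more in salt, so films that survive a water wash can still fail in vivo.

The next possibility is retained material. A thicker layer holds more free polymer, monomer and any catalyst, so the same week of washing needn't leave it equally clean. Washing in warm saline, with EDTA if you used copper, addresses that. Finally, 24 hours in the reaction medium may degrade the base film regardless of grafting, which calls for milder conditions.

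Start with the material you have. Compare unimplanted bare, 1 h, 6 h and 24 h films by optical profilometry, hydrated and with identical settings, and in cross-section. Hollows already present implicate processing. Look in the histology for fragments inside giant cells, using polarized light as well. Then rock spare films in PBS at 37 °C for two weeks, checking for particles, pitting and mass loss. Test the filtered extract on macrophages, and assay for catalyst and endotoxin. Debris points to breakdown, while an irritating extract from an intact film points to residues.

For the next batch, I'd graft for 30 minutes, 1 hour and 2 hours, alongside untreated film and a 24 h control without monomer. If you use ATRP, add a set with 50 mM free initiator to 500 mM monomer, which limits chains to about ten units. Confirm grafting by surface sulfur, since the contact angle may barely move. Wash in warm saline until the washings are clean, and implant only the conditions that survive the soak and are no rougher than bare film. If you need more coverage, increase the surface initiator density while keeping the chains short, or couple on ready-made polymer.

Treat the 1 h film as your lead. A contact angle of 48° is no reason to reject something that worked in rats.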